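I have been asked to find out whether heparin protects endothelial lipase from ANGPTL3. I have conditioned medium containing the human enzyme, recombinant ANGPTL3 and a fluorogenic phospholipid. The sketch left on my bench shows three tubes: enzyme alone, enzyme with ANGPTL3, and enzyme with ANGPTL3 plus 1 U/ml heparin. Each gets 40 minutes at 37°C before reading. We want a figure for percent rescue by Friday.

What would complete rescue look like? Probably lower than my first tube, because this much heparin can itself cut the soluble enzyme's half-life by roughly 40%, even as it blocks ANGPTL3. I would misread that shortfall as lingering inhibition.

So I need a fourth tube, enzyme plus heparin, warmed for the same 40 minutes. I'll calculate 1 − (activity with ANGPTL3 / activity without it) separately for the heparin pair and the plain pair. Dividing by starting activity wouldn't cancel unequal decay. That 40% rests on little evidence, so I'll also sample along the way.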